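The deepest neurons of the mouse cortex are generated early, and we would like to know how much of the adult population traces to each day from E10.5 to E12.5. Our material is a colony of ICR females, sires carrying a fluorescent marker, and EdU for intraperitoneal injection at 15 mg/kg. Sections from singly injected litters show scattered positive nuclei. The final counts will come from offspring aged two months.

Begin with what produces a countable cell. Its progenitor must be in S phase while EdU is available, and the animal must then be born and reared. Hence:

Labeled adult neurons = pups expected × fraction surviving × target neurons per animal × fraction labeled.

Each pulse is brief, so closer injections raise the last term. That suggests injecting every three or four hours. However, frequent dosing also raises stillbirth and abandonment, and coverage is worthless when survival approaches zero. Survival must therefore be settled first.

1. Use robust ICR mothers and keep the transgene on the sire's side.
2. Assign each 24-hour window to separate dams, because tolerance appears to change with stage. Call noon on the plug day E0.5.
3. For E10.5–E11.5, give six injections four hours apart, totaling 90 mg/kg. Breed enough to lose roughly 40% of pups.
4. For E11.5–E12.5, that regimen can eliminate nearly all offspring. Give four injections, totaling 60 mg/kg, at noon, 18:00, midnight and 06:00.
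5. Follow pilot litters through nursing, since survival with four injections is poorly quantified. If losses are heavy, inject fewer times, further apart. Smaller doses at the same frequency are untested, because handling may matter as well as toxicity.
6. At birth, compare labeled subplate density with a single-injection control. Expect roughly a fivefold to sixfold gain.
7. In adults, calculate coverage as EdU and NeuN double-positive cells divided by all NeuN-positive cells. For layer 6b, count the 50 µm band above the white matter at several rostrocaudal levels, since coverage varies with position.

Finally, progenitors pass label to their daughters, so the two windows can mark overlapping populations. Fractions summing to about 100% suggest that few cells were missed but cannot prove it. These schedules are starting points for this strain and dose, and other conditions need their own pilot.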